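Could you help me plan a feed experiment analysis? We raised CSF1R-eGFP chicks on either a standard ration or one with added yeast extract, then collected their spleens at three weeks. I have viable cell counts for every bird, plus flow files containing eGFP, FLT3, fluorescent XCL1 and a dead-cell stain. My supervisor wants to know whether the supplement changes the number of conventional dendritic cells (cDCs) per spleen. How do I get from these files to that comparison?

Most people would start by selecting green cells, but that discards about a fifth of splenic cDCs, which show little or no eGFP despite normal surface CSF1R. If that share differs between diets, it could create or hide an effect.

Instead, plot FLT3 against XCL1 binding, which detects XCR1, for all live singlets. Gate the FLT3-high XCR1-positive cluster. Divide its events by live singlet events, multiply by that spleen's viable cell yield, and compare these totals between diets. Afterwards, report each bird's eGFP-positive share separately. A flat correction cannot replace this, because the share may vary.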